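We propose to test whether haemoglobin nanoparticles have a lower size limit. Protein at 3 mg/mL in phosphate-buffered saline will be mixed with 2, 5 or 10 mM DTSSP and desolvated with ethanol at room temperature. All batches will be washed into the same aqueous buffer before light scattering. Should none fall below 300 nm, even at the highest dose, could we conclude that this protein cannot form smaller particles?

Most reviewers would ask whether residual ethanol distorts the sizing through viscosity, but washing into a common buffer deals with that. My concern is that every condition forms particles in the presence of something that bonds their building blocks together. When a solvent crowds molecules, such an agent can capture encounters that would otherwise be brief, and so feed growth.

All three doses could thus inflate the diameter, with 10 mM the worst. The supposed limit might belong to the method, and a usable protein would be abandoned. This needs checking for haemoglobin, but in a small recombinant tetramer, diameter climbs with the DTSSP present during desolvation, probably through bridging. The smallest particles form with none.

Please add that condition in replicate. Desolvate 1 mL of protein alone with 4 mL of ethanol, collect at 15,000 × g for 15 minutes, and sonicate into 1 mL of amine-free buffer. Fix there with 5 mM DTSSP for one hour at 4 °C, then quench and wash. Report protein recovery alongside diameter. Well-recovered particles below 300 nm would refute the proposed limit.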